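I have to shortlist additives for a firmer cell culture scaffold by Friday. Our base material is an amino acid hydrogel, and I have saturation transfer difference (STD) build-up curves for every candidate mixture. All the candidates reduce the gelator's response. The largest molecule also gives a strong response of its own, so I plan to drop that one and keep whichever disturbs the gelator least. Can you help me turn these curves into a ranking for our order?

Keep the large candidate for now, because it could be your best. A fibre's capacity is not fixed, and an additive can co-assemble into it despite being bigger than the gelator and exchanging with solution. Reduced gelator STD cannot rank firmness. It may reflect slower release or a larger free pool, and it occurs in reinforced, unaffected and weakened gels.

Rank by where the material ends up. For each settled mixture and a control with identical gelator loading, measure dissolved concentrations by fully relaxed proton NMR with a coaxial standard. Calculate the solid fraction as 1 − dissolved/total. Then look for rigid additive in wet samples using carbon-13 cross-polarisation magic angle spinning (CP/MAS).

Put candidates first if they combine their own STD, broad CP/MAS peaks and increased solid gelator. Put those with weak STD and no CP/MAS peaks next, as probable surface binders. Put those with neither signal and extra dissolved gelator last.

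The evidence for this ordering is narrow, and incorporation does not guarantee reinforcement, so test your favourites on a rheometer before buying.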